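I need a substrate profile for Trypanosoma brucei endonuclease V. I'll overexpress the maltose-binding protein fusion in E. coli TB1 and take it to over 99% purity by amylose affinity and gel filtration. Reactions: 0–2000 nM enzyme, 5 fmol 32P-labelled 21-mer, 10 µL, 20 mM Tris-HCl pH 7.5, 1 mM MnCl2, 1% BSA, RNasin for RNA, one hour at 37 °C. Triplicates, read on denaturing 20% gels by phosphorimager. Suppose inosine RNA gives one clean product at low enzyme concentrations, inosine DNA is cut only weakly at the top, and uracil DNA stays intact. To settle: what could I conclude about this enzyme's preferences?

Endonuclease V recognises a deaminated base and cuts the second phosphodiester bond on its 3′ side, giving one defined labelled fragment. Substrate here is 0.5 nM, so the enzyme concentration needed for cleavage ranks the substrates, and 2000 nM is a 4,000-fold excess.

Could co-purified E. coli endonuclease V be responsible? It would be a trace within the less than 1% impurity, and diluted further at the low concentrations that cut RNA. It also cuts inosine DNA efficiently, so enough of it to explain the RNA product would give strong DNA cleavage, which is absent. Any contribution to the faint DNA band would only mean that the true RNA preference is greater.

The conclusion is that the trypanosome enzyme strongly prefers inosine RNA, has at most weak activity on inosine DNA, and has no detectable activity on uracil DNA with these 21-mers in 1 mM manganese. Plot fraction cleaved against enzyme concentration, and express the preference as a lower bound if DNA never reaches half cleavage.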